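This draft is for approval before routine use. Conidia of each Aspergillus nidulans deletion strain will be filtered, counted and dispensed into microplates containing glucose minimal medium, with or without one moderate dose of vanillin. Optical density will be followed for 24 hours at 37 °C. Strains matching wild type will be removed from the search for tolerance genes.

The last sentence lets one early readout speak for all of growth. Defects outside its reach would be recorded as normal and never revisited. Here those could include poor sustained hyphal extension. Some Neurospora deletions pass a furfural microplate test despite obvious sensitivity on agar. That is unexplained and may not apply to Aspergillus or vanillin, but you risk losing real hits, so compare formats before adopting this.

1. Calibrate wild type in liquid and on agar, choosing a moderate and a strong dose for each.
2. Test every strain in both, with untreated controls and three independent replicates.
3. Score germination, lag, endpoint inhibition and colony extension separately, following colonies for several days.
4. Compare each treated-to-untreated response with wild type's, noting any disagreement between formats.
5. Remove a strain only if both formats show no sensitivity, never on optical density alone.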